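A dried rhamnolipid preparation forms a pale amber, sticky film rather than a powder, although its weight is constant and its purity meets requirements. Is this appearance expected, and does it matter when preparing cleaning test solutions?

Yes, that is normal. Rhamnolipids often dry to a sticky film, especially as free acids or congener mixtures, and traces of pigment give the amber colour. With constant weight and acceptable purity, it needs no further treatment and only affects handling.

1. Weigh it by difference, or dissolve the whole film in its tared vial, correcting for assayed content. Keep it capped, as it can absorb moisture.
2. Make a stock of about 10 g/L, stirring gently at 30 to 40 °C to limit foam. The free acid dissolves poorly in water, so add dilute sodium hydroxide gradually to pH 7 to 8 before making up to volume.
3. Keep pH, water hardness and temperature the same across tests, since all three affect cleaning, and refrigerate the stock or freeze aliquots.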